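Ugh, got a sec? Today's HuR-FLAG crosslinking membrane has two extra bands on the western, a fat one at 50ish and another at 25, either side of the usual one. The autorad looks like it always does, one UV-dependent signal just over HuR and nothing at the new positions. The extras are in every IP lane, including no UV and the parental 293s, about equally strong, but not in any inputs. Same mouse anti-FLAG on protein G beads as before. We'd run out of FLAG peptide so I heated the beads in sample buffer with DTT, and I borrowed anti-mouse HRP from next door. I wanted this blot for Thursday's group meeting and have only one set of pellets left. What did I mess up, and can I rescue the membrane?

Your experiment is fine, and the membrane should be rescuable. Those are almost certainly the anti-FLAG heavy and light chains. Heating in DTT released them from the beads, and the anti-mouse HRP detects both, which is why they're in every IP and no inputs.

1. Save your current images and keep the membrane wet in TBST, handling it and the washes as radioactive.
2. Strip for about 15 minutes in a mild stripping buffer, wash, and check with ECL that the old signal has gone.
3. Reblock and probe with HRP-conjugated anti-FLAG. Rabbit anti-FLAG or anti-HuR also works, with an anti-rabbit secondary cross-adsorbed against mouse IgG. The chains stay on the membrane after stripping, so ordinary anti-mouse would light them up again.

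If you only have the mouse primary, use a secondary that recognises native IgG, such as TrueBlot. A light-chain-specific one would still leave the 25 kDa band.

Honestly, you can show it on Thursday as it is. HuR sits clear of both chains, so label them as IgG and put the autorad alongside, with the parental lane making your case. Keep the last pellets until the FLAG peptide arrives.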